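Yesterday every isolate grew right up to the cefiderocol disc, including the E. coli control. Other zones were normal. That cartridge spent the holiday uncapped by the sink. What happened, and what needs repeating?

Moisture has almost certainly destroyed the cefiderocol, as beta-lactam discs degrade quickly when damp. The failed control and normal zones for other drugs both fit.

Discard the cartridge and void yesterday's cefiderocol results, plus any others obtained with it since the holiday began. Repeat only cefiderocol, using a sealed, in-date cartridge with E. coli ATCC 25922 alongside, and release results once the control is in range. Amend any issued reports and phone the clinicians, since false resistance may have changed treatment.

If the fresh cartridge also fails, try another lot and a fresh control culture, and refer urgent isolates. Check any other discs left out with it. Store the replacement refrigerated with desiccant, and let it reach room temperature before opening to avoid condensation.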